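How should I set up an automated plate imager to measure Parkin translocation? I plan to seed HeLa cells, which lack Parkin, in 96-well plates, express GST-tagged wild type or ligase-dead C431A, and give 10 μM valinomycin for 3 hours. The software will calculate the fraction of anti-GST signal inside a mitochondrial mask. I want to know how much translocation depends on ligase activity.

Change the tag before setting up the imager. GST lets C431A accumulate on depolarized mitochondria through phospho-ubiquitin binding, probably because GST dimerizes. That bypasses the ubiquitin deposition by which Parkin normally amplifies its own recruitment, so any instrument will understate the need for catalysis. The oligomeric Ash tag does this too, which suits a different job, trapping Azami-Green-tagged E2 enzymes for imaging.

With EGFP or HA alone, the mutant's weaker recruitment stays visible. Plate EGFP-tagged wild type and C431A, add DMSO wells for each, and compare their gains in mitochondrial signal at similar expression.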